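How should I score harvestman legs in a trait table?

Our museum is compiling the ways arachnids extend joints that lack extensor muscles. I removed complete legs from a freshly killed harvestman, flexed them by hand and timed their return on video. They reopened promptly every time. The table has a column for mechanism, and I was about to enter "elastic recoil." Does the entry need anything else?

So far you can enter only "passive extension independent of trunk pressure." If the leg's base is narrow enough to retain hemolymph, your bending could supply the pressure that reopens it. Limited evidence suggests this happens in millipedes, so check your species directly.

Cut off the basal segment and repeat the bend. Slowing from a snap to several seconds suggests hydraulics. Next, isolate one joint by cutting halfway along both neighboring segments, leaving them open. If it still snaps back, elasticity is supported, and losing that response after slitting the ventral membrane implicates the membrane.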